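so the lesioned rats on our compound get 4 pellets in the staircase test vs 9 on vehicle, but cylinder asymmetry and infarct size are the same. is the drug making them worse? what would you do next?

Possibly, but my first bet is that the compound is reducing their motivation to eat. The staircase depends on hunger and the cylinder doesn't. Next most likely is sedation or general motor slowing, which an asymmetry ratio can hide. A real impairment of skilled reaching or relearning comes third, and remains possible because the cylinder doesn't measure grasping and recovery can differ with identical infarcts.

Start with the data you have. If the unaffected paw has dropped too, that suggests a general drug effect, whereas a loss confined to the affected paw is more worrying. Compare pellets eaten with pellets displaced: untouched wells suggest they aren't trying, while many dropped pellets suggest poor grasping. Look at body weights, food intake and total rears in the cylinder. Also check that the groups matched before treatment, that infarct location is similar, and that a few rats scoring zero aren't driving the mean.

The quickest experiment is to offer about 30 of the same pellets in a dish, at the usual time after dosing and under the usual food restriction, and time how fast they go. Add ten minutes in an open field. Slow eating with normal movement points to appetite or nausea, and reduced movement points to sedation. Keep restriction the same in both groups, as making the treated rats hungrier adds another confound.

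Then test just before the daily dose and, if the design allows, after a washout of at least five half-lives. If scores rebound, it is an acute effect, and you can dose after testing or lower the dose. Giving the compound to trained, unlesioned rats will show whether it happens without a stroke.

If they eat and move normally but the affected paw stays worse after washout, take impaired recovery seriously. I'd confirm it with a test that needs no food reward, such as ladder foot faults, and film single pellet reaching to see which part of the movement fails.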